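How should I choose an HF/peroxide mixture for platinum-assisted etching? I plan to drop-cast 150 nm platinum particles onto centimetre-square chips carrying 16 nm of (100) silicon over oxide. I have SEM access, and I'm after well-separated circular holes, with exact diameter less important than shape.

You're setting the strength of a treatment whose success depends on geometry, and stronger treatments often distort what moderate ones form properly. Microscopists who enlarge cells in swelling gels find that excessive chemical anchoring leaves dense structures undersized, probably through overfixation.

Your corresponding variable is oxidant. With large gold particles on such films, even an HF-rich bath gives sideways slits at 0.15 M peroxide, probably because the oxide obstructs downward etching. Round pores need about 20 mM. I'd suspect similar trouble with platinum, which could make you discard a usable catalyst, but its threshold may differ.

Pilot fresh water, 49% HF and 30% peroxide at 160:320:1 by volume for 60 seconds, using 10–20 µL and full precautions for potentially lethal HF. Survey fields several micrometres wide. Round openings should have circular oxide undercuts. If you see slits, hold HF constant, halve the peroxide and retest.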